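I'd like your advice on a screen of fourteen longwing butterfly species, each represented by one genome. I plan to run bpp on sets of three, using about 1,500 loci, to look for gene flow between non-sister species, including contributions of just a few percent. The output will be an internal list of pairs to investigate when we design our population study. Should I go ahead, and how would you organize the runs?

Yes, go ahead with triplets. They become a problem when a claim of weak introgression rests on one sequence per species. In fruit-fly coding data, a decisive verdict on such an event can turn on which species and other events are in the model. Anyone making that claim should vary both, include the entire clade, and treat disagreement as unresolved.

Your output is an internal list of things to investigate. No final claim depends on it, and speed is what you need.

1. Use your species tree to list triplets containing a sister pair and a more distant species that could plausibly have exchanged genes with one of them.
2. Extract the loci for each triplet, and use consistent filters and priors.
3. Fit the candidate event, running two chains to check convergence.
4. Record the donor, recipient, estimated introgression probability and Bayes factor.
5. Put the well-supported pairs on your candidate list, and prioritize them by biological interest and ease of collection.

Run the triplets in parallel, and take that list into your planning meeting.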